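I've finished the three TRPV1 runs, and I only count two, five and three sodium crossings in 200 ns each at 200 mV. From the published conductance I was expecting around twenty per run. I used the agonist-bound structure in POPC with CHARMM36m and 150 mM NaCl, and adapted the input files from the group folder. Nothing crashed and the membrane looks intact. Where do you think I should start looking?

Start with whether the pore stayed open and wet. Agonist-bound TRPV1 structures aren't all fully open, and the lower gate can narrow or dewet within nanoseconds. Plot pore radius and water occupancy over time around I679 and the filter at G643 (rat numbering). If crossings stop as the gate narrows, try pore backbone restraints of about 1 kcal/mol/Å². If it was narrow from the start, switch to an open structure with both resiniferatoxin and double-knot toxin bound.

Next, check the inherited field, which only takes a minute. Voltage is field times the full box height, so 200 mV across a 15 nm box needs 0.0133 V/nm, or 0.0307 kcal/(mol Å e) in NAMD. A value copied from a taller box gives too little voltage. Look for leftover equilibration restraints while you're there.

If both look right, see whether sodium lingers around D646 for tens of nanoseconds. That suggests overbinding to carboxylates, so confirm that your force field files include the sodium NBFIX corrections.

Your counts give about 13 pS against the expected 80, which is beyond counting noise, though severalfold underestimates occur even in sound simulations. Check that the published value matches your polarity and solutions, since TRPV1 rectifies outwardly. If nothing turns up, use 400 to 500 mV to collect more crossings, treating those runs as evidence about mechanism rather than physiological conductance.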